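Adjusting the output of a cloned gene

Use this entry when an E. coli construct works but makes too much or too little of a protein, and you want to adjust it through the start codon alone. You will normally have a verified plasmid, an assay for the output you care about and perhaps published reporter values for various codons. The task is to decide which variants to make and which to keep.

A start codon's strength depends on the gene that follows it. Even with identical upstream DNA, common and rare starts can shift severalfold and trade places, so a reporter table cannot reliably choose your variants.

1. Look for in-frame starts among the first few codons, because they may maintain expression despite any substitution.
2. Randomize all three bases of your gene's own start with degenerate primers. This is the essential step, since it retains codons that a reporter would have ruled out.
3. Sequence the pool, because uneven bases reduce coverage.
4. Pick n colonies so that 1 − (1 − f)^n is high, where f is the acceptable fraction. If three of the 64 codons would serve, 100 colonies give 99%.
5. Screen output and growth beside the parent, since performance on this gene is what counts.
6. Sequence, rebuild and retest hits to exclude unrelated mutations. Measure protein before reporting reduced expression.

If assays are scarce, rank the standard start and its nine single-base variants on your gene. Whether the full pool outperforms this smaller set is untested.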